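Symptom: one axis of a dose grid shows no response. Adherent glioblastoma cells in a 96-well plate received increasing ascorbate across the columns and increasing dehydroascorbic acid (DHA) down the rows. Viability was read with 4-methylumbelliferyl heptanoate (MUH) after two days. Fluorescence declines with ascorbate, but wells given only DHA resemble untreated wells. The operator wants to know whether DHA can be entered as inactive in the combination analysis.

The usual response is to check the dispensing and repeat the MUH plate, but a repeat shares the original blind spot. MUH sums esterase activity across the well, and this can hold steady even when DHA has substantially reduced cell number. A good ascorbate response cannot validate the DHA axis.

**Remedy:** Repeat the grid with a protein measurement in the same wells.

1. Read MUH, wash twice with cold PBS, and fix with 10% trichloroacetic acid at 4 °C for 30 minutes.
2. Rinse four times with water, dry, and apply 0.4% sulforhodamine B (SRB) in 1% acetic acid for 15 minutes.
3. Remove unbound dye with 1% acetic acid, dry, and add 10 mM Tris base. Subtract absorbance at 620 nm from that at 520 nm.
4. Express each assay as 100 × (treated − blank) / (untreated − blank), and count cells on a duplicate plate.

**Decision:** If protein and counts decline along the DHA axis, use them for the analysis and show MUH alongside. The evidence covers few lines and one plate format, so measure the gap in your own setup.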